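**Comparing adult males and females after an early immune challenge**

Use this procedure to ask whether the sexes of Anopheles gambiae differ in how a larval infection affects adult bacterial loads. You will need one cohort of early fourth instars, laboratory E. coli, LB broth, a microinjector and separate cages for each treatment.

Live E. coli given to these larvae lowers adult post-challenge loads by roughly 60–80%, while heat-killed cells achieve almost nothing.

1. Inject about 34,000 live colony-forming units in 69 nL of LB into the mesothorax, because heating can erase the effect being compared.
2. Keep broth-injected and untreated controls to distinguish infection from injury.
3. Inject five-day-old adults thoracically with live E. coli and measure loads after 24 hours, so timing matches.
4. Compare treatments within each sex, since baselines may differ.
5. Base conclusions on live-injected larvae, using any heat-killed group only for comparison.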